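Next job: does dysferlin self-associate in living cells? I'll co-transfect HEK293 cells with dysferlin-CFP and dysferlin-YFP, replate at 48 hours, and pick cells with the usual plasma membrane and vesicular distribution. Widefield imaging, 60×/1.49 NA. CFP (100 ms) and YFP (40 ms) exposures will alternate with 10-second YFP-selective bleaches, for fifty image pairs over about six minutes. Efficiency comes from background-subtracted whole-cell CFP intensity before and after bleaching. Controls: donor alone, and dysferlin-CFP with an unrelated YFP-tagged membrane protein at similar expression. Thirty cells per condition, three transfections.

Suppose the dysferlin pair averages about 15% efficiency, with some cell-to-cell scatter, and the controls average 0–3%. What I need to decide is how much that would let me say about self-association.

A 1.49 NA objective has a depth of field well under a micrometre, and dysferlin vesicles will move through that plane during six minutes. Could this mimic donor dequenching? In widefield, a defocused vesicle blurs but still contributes most of its light to a whole-cell measurement. Vesicles also move in both directions, so their effects largely cancel within a cell and across thirty cells. An apparent 15% efficiency would require CFP to rise by about 18% consistently, and only with the dysferlin pair. Both controls contain the same moving dysferlin-CFP vesicles over the same period, yet give 0–3%. Movement therefore adds some scatter but cannot account for the difference.

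I can say that dysferlin specifically self-associates in living HEK293 cells, with the tags within roughly 10 nm of each other. The unrelated membrane protein makes simple crowding an unlikely explanation. I'll report the efficiency for each transfection alongside the controls and plot CFP recovery against YFP loss, describing the result as self-association without assigning a subunit number.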